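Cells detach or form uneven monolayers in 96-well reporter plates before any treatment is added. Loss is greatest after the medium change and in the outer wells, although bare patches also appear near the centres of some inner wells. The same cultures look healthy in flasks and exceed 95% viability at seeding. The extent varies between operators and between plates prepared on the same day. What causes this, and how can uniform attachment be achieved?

The likeliest cause is shear or drying during the medium change, compounded by edge evaporation. Photograph wells before and after changing: new gaps implicate handling, while earlier patchiness implicates seeding.

1. Protect the monolayer. Aspirate gently at the wall, a few columns at a time, leaving 20 to 30 µL. Dispense warm medium slowly down the side.
2. Limit edge effects. Fill perimeter wells with 200 µL PBS and keep the incubator humidified.
3. Seed evenly. Remix the suspension frequently, dispense 100 µL, and rest plates at room temperature for 20 to 30 minutes. Allow 24 hours for attachment, aiming for 70 to 80% confluence.
4. Improve adhesion if losses persist. Use poly-D-lysine at 50 µg/mL, rinsed before seeding, or collagen I.

Alternatively, skip the change and add treatments as 2× stocks.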